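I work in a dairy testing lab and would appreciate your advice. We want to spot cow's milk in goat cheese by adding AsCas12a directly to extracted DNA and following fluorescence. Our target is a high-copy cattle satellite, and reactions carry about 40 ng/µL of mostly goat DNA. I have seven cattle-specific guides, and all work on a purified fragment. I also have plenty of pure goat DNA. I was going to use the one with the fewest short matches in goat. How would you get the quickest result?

I would rank the seven by seed composition first. Goat DNA detains the enzyme wherever a PAM adjoins a seed match, but match counts miss how long it stays. Two guides with identical counts can differ severalfold in slowdown.

1. For the eight guide bases closest to the PAM, tally purines, GC and uracils.
2. Look for five or so purines at minimum, followed by low GC. Adenine-rich seeds usually cope best, while pyrimidine-rich and especially uracil-rich seeds cope worst.
3. Use the goat matches to flag abundant repeats.
4. Assay the leaders in triplicate on a realistic amount of cattle fragment, with and without 40 ng/µL goat DNA. Subtract no-target blanks and time each curve to half its plateau.
5. Compute r = (half-time with goat DNA) / (half-time without) to describe robustness, and select the shortest half-time with goat DNA for speed.

Treat the ranking as provisional. It rests on few guides, random DNA and nanomolar target, and your target may be far scarcer, so test at the lowest level you must detect.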